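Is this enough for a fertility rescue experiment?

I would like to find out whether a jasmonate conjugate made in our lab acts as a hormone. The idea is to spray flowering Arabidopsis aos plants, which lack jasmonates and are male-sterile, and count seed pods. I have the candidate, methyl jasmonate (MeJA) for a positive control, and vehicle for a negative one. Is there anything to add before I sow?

MeJA is the usual positive control, but all it establishes is that your plants can be rescued. It works reliably on aos, while a spray of homemade JA-Ile, the isoleucine conjugate known to be the active hormone, gives essentially no pods. Your candidate could therefore be active and still look just like vehicle.

Sow enough for one more group and give it JA-Ile exactly as you give the candidate, with the same route, vehicle, concentration and timing. Compare its pod set with that of plants sprayed daily for two weeks with 440 µM MeJA in 0.1% Tween-20. House those elsewhere, because MeJA travels through the air.

Measuring the compound in flowers won't replace this group. Whole flowers contain sprayed conjugates and their metabolites even when the plants stay sterile.

Should JA-Ile fail, you could try a stock of verified potency inside the buds of a few plants and watch for pods, though that isn't an established fix. Until matched JA-Ile rescues reproducibly, write up any failure of your candidate as inconclusive.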